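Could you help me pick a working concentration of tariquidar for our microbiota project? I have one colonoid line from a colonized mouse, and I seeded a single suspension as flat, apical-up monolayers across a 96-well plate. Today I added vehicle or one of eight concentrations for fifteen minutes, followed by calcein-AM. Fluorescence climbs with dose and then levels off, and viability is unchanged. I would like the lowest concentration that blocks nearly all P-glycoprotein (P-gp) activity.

You can read the rising signal as P-gp inhibition and fit the curve you have.

Calcein becomes ambiguous when you compare cultures with different microbial histories. Colonization may elevate dye-activating carboxylesterases along with the transporter, and apical-in organoids trap what they export, so the brighter group need not be the weaker pumper. Your wells all came from one suspension and share the same esterase background, with too little exposure time for meaningful induction. Their pumps also face the medium.

1. Subtract the signal from cell-free wells containing dye, using a reading taken while accumulation is still linear.
2. Express each well as percent inhibition, calculated as 100 × (signal − vehicle mean)/(plateau mean − vehicle mean).
3. Fit a four-parameter logistic curve against log concentration, and report the half-maximal concentration with its confidence interval.
4. Choose the lowest tested concentration on the upper plateau, since going higher invites effects on other transporters.
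5. Repeat on independent platings to confirm that the choice holds for this line and these loading conditions.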